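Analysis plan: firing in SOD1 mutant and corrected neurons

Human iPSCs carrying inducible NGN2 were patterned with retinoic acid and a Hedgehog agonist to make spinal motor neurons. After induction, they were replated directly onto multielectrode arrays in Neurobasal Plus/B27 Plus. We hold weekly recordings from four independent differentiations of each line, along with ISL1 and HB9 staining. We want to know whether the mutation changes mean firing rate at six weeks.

The intended cells are spinal motor neurons, which already have a posterior identity. Direct replating into Plus matters when the target is forebrain, because it shifts young NGN2 neurons posteriorly. Those cultures need a week in Neurobasal with retinoid-free B27 first. That delay is unnecessary here, so the recordings will be analyzed as collected.

We will confirm motor neuron yield from the staining, apply identical spike thresholds to both genotypes, and average wells within each differentiation. We will report the six-week difference with its confidence interval, treating differentiations as the replicates.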